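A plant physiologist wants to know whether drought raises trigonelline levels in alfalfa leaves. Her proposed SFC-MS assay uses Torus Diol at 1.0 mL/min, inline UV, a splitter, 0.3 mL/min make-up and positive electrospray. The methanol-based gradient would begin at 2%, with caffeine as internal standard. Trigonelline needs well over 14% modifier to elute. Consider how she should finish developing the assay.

The detail that matters is that caffeine elutes early from a 2% start on Torus Diol, long before the analyte.

**1. What does that mean for her ratios?**

With these settings, caffeine's MS area scatters by about 15% RSD even with make-up flow and reproducible retention, most likely through spray pulsation. Any such scatter enters every ratio, although its extent in leaf extracts has yet to be established.

**2. What should she change?**

She should start near 10%, which is still below what trigonelline needs. The case for better precision with unharmed separation rests on anecdote, but changing a draft is cheap.

**3. How will she know it works?**

She should inject one spiked extract six times at each start, then compare MS and UV area RSDs for caffeine and trigonelline. Scatter in caffeine's MS signal alone implicates the MS end. UV scatter, or no improvement, calls for examining diluent, injection volume, points per peak and integration. If caffeine steadies and the earliest peaks stay resolved, she should adopt 10%.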